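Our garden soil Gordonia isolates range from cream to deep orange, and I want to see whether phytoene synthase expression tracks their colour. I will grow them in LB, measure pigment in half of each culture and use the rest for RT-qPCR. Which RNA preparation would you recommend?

Choose lysozyme followed by the RNA Solo silica kit, which seldom fails to give visible rRNA bands from Gordonia. Milling with steel beads seems natural for such sturdy cells, but would probably leave most isolates without usable RNA. Quality varies between preparations, so check each gel lane for a 23S:16S ratio under 1, a sign of possible degradation that could confuse your colour comparison. For every isolate, put about 10 mg of wet biomass into 100 µL of 40 mg/mL lysozyme, allow 60 minutes at 37 °C, and proceed with the kit.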